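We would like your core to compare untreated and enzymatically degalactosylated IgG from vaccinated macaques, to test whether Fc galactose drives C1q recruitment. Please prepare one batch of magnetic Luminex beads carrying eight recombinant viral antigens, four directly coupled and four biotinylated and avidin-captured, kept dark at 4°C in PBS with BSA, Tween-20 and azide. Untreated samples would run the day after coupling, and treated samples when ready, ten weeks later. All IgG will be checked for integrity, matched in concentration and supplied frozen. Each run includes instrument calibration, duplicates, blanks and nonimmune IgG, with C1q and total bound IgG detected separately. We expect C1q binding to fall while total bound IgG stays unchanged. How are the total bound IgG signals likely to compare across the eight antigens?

Total bound IgG will stay unchanged if the antibodies bind equally well, are detected equally well and meet the same antigen surface in both runs. Removing Fc galactose should leave Fab binding intact and have little effect on an ordinary anti-IgG detector. Your integrity checks, concentration matching and frozen storage cover the main ways the IgG itself could differ.

The antigen surface is less secure. Using one batch removes coupling variation, but untreated IgG would meet day-old beads and treated IgG would meet beads that had spent ten weeks in liquid. Darkness protects the bead dyes, azide prevents microbial growth, and BSA and Tween limit sticking. None of these ensures that a recombinant viral protein stays folded or assembled. Direct coupling holds a protein on the bead without preserving its epitopes or retaining uncoupled subunits. Biotin capture is very tight, but it likewise cannot preserve conformation, and it adds a linkage through which some antigen could be lost. Stability will depend on each protein, so I would not assume that either group of four is safe.

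Your controls would not reveal this kind of change. Calibration checks the instrument, duplicates measure precision, and blanks and nonimmune IgG measure background. None measures how much recognizable antigen remains. Bead age would thus be completely confounded with treatment, and antigen loss would also lower C1q, mimicking the result you expect. Dividing C1q by bound IgG would not repair this, because C1q needs closely spaced Fc regions and can fall disproportionately with a modest drop in IgG density.

On the proposed schedule, I would therefore expect uneven total IgG signals, with some antigens close to their untreated values and others lower, perhaps substantially, even if degalactosylation has no effect on antigen binding. Which antigens will drift, and how far, cannot be predicted from the coupling method alone.

Please keep the untreated IgG frozen until the treated samples are ready. We will then couple one fresh batch of beads and run both sets side by side on the same plates the next day. Under those conditions, total bound IgG should match between treatments for all eight antigens, and a fall in C1q could not be blamed on aging beads.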